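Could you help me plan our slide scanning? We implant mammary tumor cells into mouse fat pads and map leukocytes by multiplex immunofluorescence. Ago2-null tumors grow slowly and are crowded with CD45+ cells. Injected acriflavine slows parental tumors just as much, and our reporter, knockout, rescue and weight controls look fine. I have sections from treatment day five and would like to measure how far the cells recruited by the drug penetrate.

First establish whether recruitment happens. Count CD45+ cells per square millimeter of viable tumor against vehicle. Acriflavine also inhibits topoisomerases and reaches leukocyte precursors, and your controls cannot exclude immune suppression. Leukocytes could fall by about half even where deletion triples them. That expectation rests on narrow evidence, and laboratories disagree, so let your sections decide.

Next, run both interventions with their controls in immunocompetent and Rag2-deficient hosts. If only the drug still works without T and B cells, the mechanisms differ. Treat it as a substitute only when both infiltration and immune dependence agree.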